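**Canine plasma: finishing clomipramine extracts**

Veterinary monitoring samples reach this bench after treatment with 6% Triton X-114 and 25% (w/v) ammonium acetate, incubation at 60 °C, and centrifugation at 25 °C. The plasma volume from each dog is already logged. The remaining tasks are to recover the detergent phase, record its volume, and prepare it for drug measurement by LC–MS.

1. Locate the viscous phase in a pilot tube. This much salt can suspend it between two aqueous layers, but the order needs confirming in dog plasma.
2. Decant the top liquid. With three layers, this still leaves salt solution underneath the extract.
3. Lower a microsyringe to the tube floor and slowly draw off that solution, if present. Otherwise it adds volume, dilutes the drug, and carries salt into the instrument.
4. Only then measure the extract and add ethanol, because solvent would mix any leftover liquid into it.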